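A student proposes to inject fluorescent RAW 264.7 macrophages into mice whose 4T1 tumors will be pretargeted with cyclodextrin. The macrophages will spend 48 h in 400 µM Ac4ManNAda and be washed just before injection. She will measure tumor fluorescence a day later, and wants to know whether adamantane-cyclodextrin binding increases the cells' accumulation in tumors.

Question 1. Most people would first compare labeled and unlabeled macrophages. Why is that insufficient?

Answer. Labeling itself activates RAW 264.7 cells, with migration, F-actin and CD86 reaching approximately LPS levels. CD86 remains high for at least 48 h after washout, so washing does not reset them. Extra accumulation could reflect altered behavior as well as binding.

Question 2. What should she check before injecting?

Answer. She should stain CD11b and CD86 after 48 h with the label, solvent, 400 µM amantadine or 2 mM ManNAc, all without cyclodextrin. The last two separate tag from sugar, since amantadine raises CD11b and ManNAc does not. A Griess test the next day would miss the activation.

Question 3. Which comparison addresses recognition?

Answer. She should divide one labeled batch among mice given no cyclodextrin, cyclodextrin, or cyclodextrin pre-blocked with excess amantadine. Blocking is incomplete even in culture, and she will need to verify that it lasts in animals. She should take labeled cells in mice without cyclodextrin as her baseline and attribute only the blockable accumulation above it to recognition.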